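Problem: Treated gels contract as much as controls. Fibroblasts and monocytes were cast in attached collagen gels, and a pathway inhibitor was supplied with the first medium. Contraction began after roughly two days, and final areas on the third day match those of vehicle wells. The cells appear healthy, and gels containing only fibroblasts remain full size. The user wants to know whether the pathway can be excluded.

The usual first response is to raise the concentration or replenish the drug daily. Both still expose the cells from the outset, which may itself change their response. Test a later start first. JAK inhibition with tofacitinib can be ineffective from casting yet block most contraction from 24 h, while TGF-β receptor inhibition can require the earlier start.

1. Prepare donor-matched triplicates for vehicle, dosing at 0 h, dosing at 24 h only, and dosing at both times.
2. Make additions without replacing the medium, and balance the vehicle. Confirm that controls are still uncontracted at 24 h.
3. Calculate percent area lost at 72 h, and compare each group with vehicle using paired donor means.

Inhibition in the 24 h group means the original schedule gave a false negative. If double dosing also works, suspect fading drug activity. If only delayed dosing works, suspect an effect of early exposure. If nothing works, verify target suppression, using phospho-STAT3 for JAK inhibitors. These timings are not widely validated, so also try other points before contraction begins.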